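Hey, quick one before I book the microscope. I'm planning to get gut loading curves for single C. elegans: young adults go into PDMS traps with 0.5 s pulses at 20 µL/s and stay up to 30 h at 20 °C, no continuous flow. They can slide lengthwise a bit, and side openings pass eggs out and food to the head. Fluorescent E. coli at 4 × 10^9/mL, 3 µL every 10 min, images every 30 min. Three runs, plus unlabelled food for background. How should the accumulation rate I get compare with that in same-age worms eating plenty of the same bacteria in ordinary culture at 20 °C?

Gut loading reflects the balance between ingestion, destruction by the grinder and digestion, and defecation. The traps matter to the extent that they shift this balance.

The first concern is hunger between pulses. Each 3 µL delivery contains 1.2 × 10^7 bacteria, and even a 10 nL space around the head would hold about 40,000. An adult pumping a few hundred times a minute, at very roughly a picolitre per pump, processes a few nanolitres in ten minutes. Local food may dip, but it is dense and regularly replaced, so sustained starvation would require blocked openings or heavy settling in the supply line. The same exchanges remove waste, while PDMS admits oxygen.

The second concern is restraint. Tight immobilisation can suppress pumping and cause egg retention, and internal hatching would seriously distort a 30 h curve. Here, however, the worms can slide, feed and expel eggs without anaesthetic, and the strong loading pulses are brief. A severalfold change in accumulation would probably require sustained impairment of feeding, grinding or clearance. That is plausible in individual worms, particularly late in the run, but the design gives little reason to expect it throughout the population. Unlabelled food corrects for autofluorescence and would not reveal such an effect.

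The likeliest result is therefore an accumulation rate broadly similar to that of well-fed, same-age worms at 20 °C, with considerable variation between individuals. Net accumulation may be slow in both, because young adults destroy most E. coli they swallow. Booking the microscope is reasonable. Pumping, defecation and egg release should be noted during the run, and a claim of close numerical agreement would need freely cultured siblings imaged at a few matching times, such as 0, 12 and 30 h.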